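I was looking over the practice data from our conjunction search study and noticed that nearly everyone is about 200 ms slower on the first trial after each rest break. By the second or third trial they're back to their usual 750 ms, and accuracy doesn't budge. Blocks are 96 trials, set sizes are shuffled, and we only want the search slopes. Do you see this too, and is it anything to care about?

Yes, that's a very common pattern, often called a restart or warm-up cost, and it's no threat to your slopes. After a break, people need a trial or two to settle their gaze and fingers, bring the target back to mind and pick up the rhythm. A 200 ms cost that disappears that quickly, with steady accuracy, is unremarkable.

Because set sizes are shuffled, the slow trials fall across them at random, adding a little noise without systematically changing the slope. Even if you left them in, 200 ms on one trial in 96 would raise the overall mean by only about 2 ms.

For the main study, any of these would be reasonable:

- I'd drop the first two trials of every block for everyone. That costs about 2% of the data and needs no change to the experiment.
- If you want to preserve exactly balanced cell counts and are still editing the task, add two or three unanalysed warm-up trials to the start of each block.
- If you've already preregistered an analysis that keeps every trial, stick with it, since the slopes should barely differ.

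Exclude by position in the block rather than relying on an RT cutoff. A 950 ms response is well within the normal range for conjunction search, so a cutoff tight enough to catch it would also remove valid responses at large set sizes and flatten your slopes. Write the rule into your analysis plan now, and go ahead with data collection.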